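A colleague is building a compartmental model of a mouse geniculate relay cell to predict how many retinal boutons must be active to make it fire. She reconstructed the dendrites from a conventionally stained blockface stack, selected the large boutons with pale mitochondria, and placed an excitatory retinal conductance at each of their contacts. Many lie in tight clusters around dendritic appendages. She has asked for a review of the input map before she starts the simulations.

The map needs another pass, because some of its excitatory sites may be inhibitory. Interneuron dendrites form F2 boutons, which overlap retinal boutons in volume and can contain pale or ambiguous mitochondria. Each one accepted by mistake enters the model with the wrong sign. The clusters deserve particular attention because they may contain triads, in which a retinal bouton contacts both the relay dendrite and an F2 bouton synapsing on that dendrite. Blockface images may not resolve the flattened vesicles or symmetric synapses that would reveal the error.

I recommend the following revision.

1. Remove the size cutoff, which discards small retinal boutons. Grade mitochondria over consecutive sections as pale, dark, ambiguous or absent. Keep boutons without any in the total, and inspect their parent axons.
2. Search the complete surface of each pale or ambiguous bouton for incoming synapses. One that is both presynaptic and postsynaptic is F2. This is the most valuable change.
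3. Trace the survivors. A parent dendrite bearing presynaptic sites indicates an interneuron, and an axon with uniformly pale mitochondria supports retinal origin. Leave cut or unclear processes unresolved.
4. From N total boutons, R supported candidates and U unresolved ones, give the putative retinal fraction as R/N to (R+U)/N, by branch order and dendrite type. Simulate with the unresolved sites excluded from the retinal set and then included. The spread covers classification uncertainty only.
5. Revisit the triads. Wherever one mapped retinal bouton synapses on another, the recipient is probably F2.

Other labs have had mixed results, so the correction may be small in this tissue. She should find out by reporting how many pale boutons were reassigned and by having confirmed interneuron terminals graded blind. Any simulation run before then should state that its putative retinal sites may include interneuron dendritic terminals.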